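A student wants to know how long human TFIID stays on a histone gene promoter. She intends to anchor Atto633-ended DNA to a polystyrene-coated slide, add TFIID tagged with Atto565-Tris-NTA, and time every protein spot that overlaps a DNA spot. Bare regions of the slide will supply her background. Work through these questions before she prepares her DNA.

1. Besides promoter binding, what could hold TFIID at a DNA spot?

The Atto633 could, since it appears to attract TFIID bearing this label.

2. Why won't her background correction catch that?

Bare regions contain no Atto633, so they report only surface sticking. Time spent on the dye would be recorded as time on DNA.

3. How should she proceed?

She should design a unique restriction site into the Atto633 primer and anchor the far end. After saving the DNA locations, she should digest, wash out the dye, add TFIID, and time visits at those locations.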